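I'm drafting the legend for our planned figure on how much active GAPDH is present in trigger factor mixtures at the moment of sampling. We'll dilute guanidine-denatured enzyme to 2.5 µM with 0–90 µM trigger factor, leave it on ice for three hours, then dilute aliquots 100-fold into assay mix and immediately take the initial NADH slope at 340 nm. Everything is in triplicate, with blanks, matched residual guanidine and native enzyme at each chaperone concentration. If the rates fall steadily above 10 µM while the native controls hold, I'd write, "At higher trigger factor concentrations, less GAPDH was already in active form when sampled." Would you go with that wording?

On leaving guanidine, a GAPDH chain can fold and assemble into active tetramer, linger as an inactive intermediate, bind trigger factor or aggregate. After three hours on ice, the aliquot may contain all of these. Your sentence claims only that the active share is smaller, so it does not depend on where the remainder went or on whether the mixture has reached equilibrium.

The hundredfold dilution is where that share could change. Trigger factor drops to at most 0.9 µM, favoring release of bound chains, which might then fold in the cuvette and be counted as already active. However, GAPDH is now only 25 nM, and released chains must finish folding and find partners before contributing. That should be slow compared with an immediate initial slope. Any contribution from release would also tend to raise the rates most where the chaperone had held the most enzyme, making the decline shallower. It would not readily create the decline you propose to describe.

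Active enzyme could instead be lost after sampling, by dissociating or sticking to the cuvette, or its activity could be suppressed by material carried over. Native enzyme undergoes the same dilution at every trigger factor concentration, so steady controls argue against a chaperone-dependent loss or inhibition. Residual guanidine is matched and cannot explain a trend. At the last step, the blanks cover background changes at 340 nm, and anything in the chaperone preparation that consumed or produced NADH would also disturb the native rates.

A steady fall beyond the scatter of the triplicates is therefore best explained by less active enzyme in the sampled mixture. It would not show whether the missing activity is recoverable, but your legend makes no claim about that. If the results come out as described, I would use the wording as written.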